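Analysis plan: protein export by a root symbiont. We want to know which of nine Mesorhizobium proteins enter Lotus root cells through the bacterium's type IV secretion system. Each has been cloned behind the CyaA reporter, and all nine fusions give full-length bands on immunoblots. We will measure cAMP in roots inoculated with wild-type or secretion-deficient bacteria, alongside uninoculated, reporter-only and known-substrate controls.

We will add candidate–CyaA fusions for all nine proteins. Although type IV signals are usually C-terminal, some substrates travel efficiently only with the reporter at that end, and a full-length band does not show that a fusion is deliverable. Each orientation will be scored separately, even among proteins sharing a domain. Either one counts as positive if cAMP reproducibly exceeds background and clearly falls in the mutant. A lone negative orientation will be entered as inconclusive. Two expressed, negative fusions with working controls will be entered as "translocation not detected".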